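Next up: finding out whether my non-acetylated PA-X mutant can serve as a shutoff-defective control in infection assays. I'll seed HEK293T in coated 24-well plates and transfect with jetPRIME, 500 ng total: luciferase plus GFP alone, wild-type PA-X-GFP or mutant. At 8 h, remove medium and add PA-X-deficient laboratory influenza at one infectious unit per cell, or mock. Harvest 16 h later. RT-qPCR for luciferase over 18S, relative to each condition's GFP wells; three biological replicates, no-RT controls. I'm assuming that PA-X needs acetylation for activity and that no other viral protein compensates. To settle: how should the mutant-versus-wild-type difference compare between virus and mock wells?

PA-X cuts polymerase II transcripts and largely spares 18S, so luciferase over 18S reports its activity in transfected cells. N-terminal acetylation is carried out by host enzymes during translation and depends on the protein's first residues, so infection should not restore it to the mutant. The virus supplies essentially no PA-X and, by my assumption, nothing that substitutes for it.

Infection can still lower luciferase mRNA through cap snatching, reduced host transcription and, depending on strain, NS1. The infected GFP wells share those effects, so normalising to them should largely remove that background. At one infectious unit per cell, roughly 63% of cells are initially infected, and reporter expression has an 8 h head start, so there should be ample signal for qPCR.

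The mutant-versus-wild-type difference should therefore have the same direction and a broadly similar size in virus and mock wells. Wild type should deplete luciferase strongly, while the mutant stays much nearer its GFP baseline. That result would support using it as a shutoff-defective control.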